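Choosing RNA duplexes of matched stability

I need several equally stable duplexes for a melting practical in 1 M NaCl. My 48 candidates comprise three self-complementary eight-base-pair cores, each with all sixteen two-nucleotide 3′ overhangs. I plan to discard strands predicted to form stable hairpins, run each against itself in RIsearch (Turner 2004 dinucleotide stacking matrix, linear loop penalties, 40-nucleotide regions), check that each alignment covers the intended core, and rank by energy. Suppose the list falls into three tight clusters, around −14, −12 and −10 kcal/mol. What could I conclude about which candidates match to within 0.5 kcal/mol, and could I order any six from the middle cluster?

The clusters suggest three sets of equally stable duplexes. However, RIsearch scores stacked pairs and loops and omits dangling ends, so strands sharing a core score alike whatever their unpaired overhangs. In solution, the first 3′ overhanging base adds roughly 0.1 to 1.7 kcal/mol of stabilisation, depending on its identity and the closing pair, and your duplexes have two such ends. One cluster could therefore hide a spread of roughly 1 to 2 kcal/mol.

The clusters most likely just identify the cores and cannot establish a match within 0.5 kcal/mol, so don't order an arbitrary six. Rescore with dangling ends included, for example in RNAcofold, favour strands sharing a core and first overhanging base, and confirm by melting.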